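Intracellular staining is meant to identify the blood cells that make interferon, by blocking secretion so that the protein collects inside them. Anything released before the block goes unseen. In sooty mangabeys, whose response is brief, a late block can make responsive cells look inactive.

Embryologists face a similar deadline. Rat stem cells can build kidneys in kidney-deficient mouse embryos, but only at contributions so high that the embryos die before birth. Late collection misses those successes. Both methods fail when the evidence passes before it is captured.

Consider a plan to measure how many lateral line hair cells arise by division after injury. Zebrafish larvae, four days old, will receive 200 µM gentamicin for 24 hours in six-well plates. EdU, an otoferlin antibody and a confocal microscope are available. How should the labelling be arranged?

The injury is long enough for repair to start before it ends. Like the secretion block, EdU captures nothing that precedes it, and precursor proliferation peaks about 12 to 21 hours after acute damage. Adding it at washout can erase the difference from controls, probably because the precursors have already copied their DNA. Unlike the embryos, however, their daughters remain available, so collection can wait.

Supply 500 µM EdU throughout the gentamicin exposure, and give siblings EdU alone. Fix some larvae at washout for baseline counts. Chase the others in plain medium for 48 hours, then count cells positive for both EdU and otoferlin, checking that treated larvae exceed controls.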